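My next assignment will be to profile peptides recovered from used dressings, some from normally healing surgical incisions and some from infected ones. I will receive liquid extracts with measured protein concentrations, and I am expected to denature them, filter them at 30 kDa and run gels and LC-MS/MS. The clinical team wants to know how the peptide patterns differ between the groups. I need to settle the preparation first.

These are dressing extracts, so I should load by protein amount and be careful about what I borrow from drain fluid. In sterile acute wound fluid, straightforward urea filtration shows fewer peptides than filtration with RapiGest present. RapiGest extraction also works on dressings from healing and infected surgical wounds, though its superiority there has yet to be shown. That makes it my starting point.

I will adjust each extract to 280 µg of protein in 100 µL and add 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, with RapiGest ending up at 0.05%. After half an hour on the bench, I will spin it through rinsed regenerated cellulose at 10,000 g for 30 minutes, then collect a 100 µL buffer wash with the filtrate. Part goes to a silver-stained Tricine gel, and part gets acidified and desalted for LC-MS/MS, undigested.

One extra urea-only aliquot from each group will let me see whether the additive helps here. For the clinical comparison, I will use duplicate RapiGest preparations throughout.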